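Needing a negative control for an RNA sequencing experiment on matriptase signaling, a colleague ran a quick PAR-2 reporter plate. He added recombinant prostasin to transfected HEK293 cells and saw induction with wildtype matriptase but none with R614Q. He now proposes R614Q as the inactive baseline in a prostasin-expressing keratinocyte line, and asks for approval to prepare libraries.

This baseline could subtract away the genes he wants. R614Q appears inactive with soluble prostasin but can signal about as strongly as wildtype beside the membrane-anchored form, which his keratinocytes make. The wildtype response could not expose this.

He should rerun the plate with cotransfected full-length active prostasin and constant HAI-1, including S238A prostasin and vector controls, and normalize to matching wells lacking matriptase. Catalytically dead S805A is the better baseline. Since the evidence comes from overexpression, he should also check both mutants in his keratinocytes before sequencing.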